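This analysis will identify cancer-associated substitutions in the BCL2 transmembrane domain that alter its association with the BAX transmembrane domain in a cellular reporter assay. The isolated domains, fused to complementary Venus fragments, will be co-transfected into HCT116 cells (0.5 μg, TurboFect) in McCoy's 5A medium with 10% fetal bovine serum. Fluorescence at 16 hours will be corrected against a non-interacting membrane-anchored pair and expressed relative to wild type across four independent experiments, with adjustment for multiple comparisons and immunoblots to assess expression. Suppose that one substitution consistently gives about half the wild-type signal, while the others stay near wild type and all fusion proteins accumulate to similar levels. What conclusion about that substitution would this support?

For something other than association to halve the signal, it would have to act on this substitution much more than on wild type and the other variants. TurboFect can stress cells and perturb membranes, while serum, phenol red and riboflavin in the medium affect optical background. These are shared across the constructs, however, and background is corrected with the non-interacting pair. Variant-specific toxicity large enough to remove half the expressing cells should also lower fusion protein recovery in comparable samples, which makes it an unlikely explanation here.

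The Venus fragments are less inert, because they have some affinity for each other and assemble essentially irreversibly. They therefore add signal from chance encounters and trap transient complexes. The membrane-anchored negative pair estimates the first contribution, and trapping generally compresses differences between variants. Neither readily creates a twofold loss for one substitution in otherwise identical fusions, although both prevent conversion of fluorescence into a binding constant.

Lysis for immunoblotting also erases information about location. Since the BCL2 helix is its own targeting signal, a substitution could reduce delivery to membranes containing the BAX fusion without changing total protein. Roughly half of the accessible pool would have to be lost. That is conceivable if the change introduces a charge or proline or alters the basic flank, but is less likely for an ordinary substitution, and nothing given points to it. Imaging or fractionation would address this if a specific packing mechanism were later claimed.

The result supports the conclusion that this substitution reduces association of the BCL2 and BAX transmembrane domains in the cellular reporter, to about half the wild-type signal, and that lower expression does not explain the effect. It is a valid hit for the stated aim. It does not by itself establish a twofold affinity change, a direct contact at that residue or altered apoptosis with full-length proteins.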